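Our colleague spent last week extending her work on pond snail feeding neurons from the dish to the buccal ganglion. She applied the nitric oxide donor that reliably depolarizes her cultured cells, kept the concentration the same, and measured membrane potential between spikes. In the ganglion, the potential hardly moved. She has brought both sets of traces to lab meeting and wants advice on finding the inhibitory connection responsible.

Most people would first block synapses with cadmium, but that can also reduce nitric oxide synthesis and silence the channels it acts on. Start by asking whether neighboring cells already supply enough nitric oxide to saturate the response. Incubate some ganglia for one to two hours in 1 mM L-NAME plus 100 µM 7-nitroindazole to suppress synthesis, and others in vehicle for equally long. Then give both groups her usual dose. If the depolarization returns only in inhibited ganglia, the tissue's own supply was probably hiding it. The search for a connection can wait.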